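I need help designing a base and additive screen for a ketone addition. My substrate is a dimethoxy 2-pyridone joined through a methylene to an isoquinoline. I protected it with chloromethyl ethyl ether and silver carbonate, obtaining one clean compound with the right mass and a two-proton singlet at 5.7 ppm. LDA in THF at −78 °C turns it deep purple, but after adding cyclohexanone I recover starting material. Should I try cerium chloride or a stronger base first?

Your single clean product from silver carbonate is probably N-protected. Chloromethyl ethyl ether can reverse silver's usual preference for oxygen, and both isomers fit your mass and singlet. The N-isomer can also turn purple without adding, presumably because its anion is too stabilised.

Postpone the screen and record carbon and HMBC spectra. The singlet's carbon should lie near 91 ppm in the O-ether. A shift of 71–78 ppm, with correlations from those protons to both carbons flanking nitrogen, identifies the N-isomer.

If that is what you find, protect fresh pyridone in dry DMF (0.3 M) with diisopropylethylamine (2 equivalents) and chloromethyl ethyl ether (3 equivalents) for 3 hours at room temperature. Handle the chloride as a volatile carcinogen. Add water, extract with ethyl acetate and check the crude ratio, since precedent is thin. Separate on silica, starting with 9:1 hexanes/ethyl acetate.

Then treat verified O-ether with LDA (1.2 equivalents) in THF at −78 °C for 90 minutes, add the ketone and allow 5 hours. Screen additives only if that fails.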